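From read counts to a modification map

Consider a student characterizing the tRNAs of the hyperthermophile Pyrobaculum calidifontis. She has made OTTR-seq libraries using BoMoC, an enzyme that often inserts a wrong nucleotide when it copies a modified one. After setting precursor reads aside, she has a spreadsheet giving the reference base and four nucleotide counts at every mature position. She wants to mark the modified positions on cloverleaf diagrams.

A mismatch rate must be judged by the base at which it occurs. A rate of 7% stands out at A or U, but an unmodified G or C can easily reach it. Because these tRNAs are GC-rich, a universal 5% line would litter the diagrams with false marks.

Begin by finding t, the upper quartile of rates for each reference base. A site with k mismatches among n reads receives p = BetaCDF(t; k + 1, n − k + 1). Retain sites below 0.05 after Benjamini–Hochberg correction.

Stopping here is a mistake. Some unmodified sites are consistently noisier than others, so deep sequencing makes them significant and replication merely repeats them. The decisive step is to **require more than 10% at G and C, and more than 5% at A and U**. Draw these as high-confidence sites, and give the other significant sites a moderate-confidence symbol.

The two limits come from experience with one archaeal protocol. Check them by plotting log rates for each base, with known modifications distinguished from other sites. Unmarked positions may still hold pseudouridine or ribose methylations, which are largely invisible here.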